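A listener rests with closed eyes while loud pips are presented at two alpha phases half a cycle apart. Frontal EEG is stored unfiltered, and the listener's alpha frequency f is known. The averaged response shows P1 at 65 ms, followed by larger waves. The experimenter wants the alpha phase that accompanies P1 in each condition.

Represent the opposite rhythms as rotating vectors A and −A. Sound adds E, giving E + A and E − A after filtering. While E is small, these stay opposite. Once E dominates, they nearly align. Zero-phase filtering moves later evoked activity into E, which probably explains why correctly targeted conditions can converge by P1.

Therefore, end the raw window at 65 ms. Compute z = IFFT(FFT(window) × S × H), where S zeroes negative frequencies and doubles positive ones, and H is a causal 0.75f to 1.25f band-pass response. Report the last sample's angle, which mainly reflects prestimulus alpha.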